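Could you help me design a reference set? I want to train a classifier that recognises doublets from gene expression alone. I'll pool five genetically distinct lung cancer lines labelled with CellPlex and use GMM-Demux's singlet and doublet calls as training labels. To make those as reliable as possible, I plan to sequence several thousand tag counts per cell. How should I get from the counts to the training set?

Settle the labels first, because your classifier will inherit their mistakes. In CellPlex-tagged lung tumour cells, GMM-Demux and HTODemux have a best depth, beyond which growing numbers of single cells get called doublets. Your extra reads could teach the model to reject ordinary cells.

Start nearer a few hundred counts per cell. On one fixed set of droplets, run GMM-Demux and demux_tags with a hundredth, a tenth, half and all of the tag reads. If GMM-Demux's doublet share keeps growing after the other has steadied, drop its labels.

Next, use the lines' genetic variants to identify mixed droplets independently. Make sure demux_tags finds them and doesn't leave a large share of cells unassigned. You could also use deMULTIplex2, though its high overall accuracy brings no extra sensitivity to real doublets. Avoid treating hashSolo or relaxed hashedDrops as equivalents, since either can put most true doublets into your singlet class. Same-line doublets will escape both tags and genotypes.

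Buy more reads only if assignments are still getting better at full depth, and train on droplets where the validated caller and genotypes agree.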